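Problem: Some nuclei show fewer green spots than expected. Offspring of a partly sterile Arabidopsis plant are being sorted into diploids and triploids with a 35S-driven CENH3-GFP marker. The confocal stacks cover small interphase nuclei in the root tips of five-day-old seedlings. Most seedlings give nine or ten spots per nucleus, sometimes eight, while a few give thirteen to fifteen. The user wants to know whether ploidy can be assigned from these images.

Solution: Assign ploidy from the counts in the usual way. Green dots do mislead in Arabidopsis meiocytes, tetrads and young microspores, where an autofluorescent body imitates a centromere until the mid-uninucleate stage. That is why spores with a WOX2-driven reporter are scored when late uninucleate. These images come from root tips, however, so there is no spore stage to wait for and no dot to subtract.

Count through the full depth of each nucleus, leave out dividing cells, and tally many nuclei per seedling. Compare each distribution with that of a known diploid. Seedlings whose counts reach ten are diploid, and those whose counts reach fifteen are probably triploid. Occasional lower values are expected because neighboring centromeres merge, often into a larger or brighter spot. If a difference of one chromosome matters, confirm it with a chromosome spread.

Dot counting has had mixed results across laboratories, so check that the known diploid gives about ten on your microscope, and then sort the seedlings.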